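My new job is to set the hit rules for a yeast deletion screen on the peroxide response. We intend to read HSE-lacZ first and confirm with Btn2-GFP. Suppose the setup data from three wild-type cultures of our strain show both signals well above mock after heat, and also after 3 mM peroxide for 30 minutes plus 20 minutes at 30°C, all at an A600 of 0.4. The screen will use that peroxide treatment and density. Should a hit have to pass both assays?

What would make that rule unfair? It would fail if my confirming reporter could not see the stress even in wild-type cells. That can happen in BY4741, where peroxide can induce synthetic HSE-lacZ without clearly raising Btn2-GFP, although heat raises both. The outcome isn't the same in every lab, so I have to check against our own peroxide data.

Those data settle it. Both reporters rise in our strain at the dose, timing and growth phase that the screen will use. Each therefore has a response that a deletion could remove, and it is reasonable to ask for agreement.

I'll keep those conditions fixed and put treated and mock wild type in every batch. I'll also give hits a second stress to show that their reporters still work, and I won't describe the peroxide response as Hsf1-dependent without testing that separately. The rule can stand as proposed, so a deletion counts as confirmed when it changes induction in both assays.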